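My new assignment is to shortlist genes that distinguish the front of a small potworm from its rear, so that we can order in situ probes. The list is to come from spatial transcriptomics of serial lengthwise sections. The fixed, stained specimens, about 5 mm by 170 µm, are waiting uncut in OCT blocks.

My shortlist depends on sampling both ends at similar depths. With only 1° of hidden tilt, one section could cross gut in front and body wall behind, giving me false regional markers even from a squared block.

I will therefore shave blank OCT flat on the chuck and preserve the head angle and chuck rotation. Then I will transfer the cold, cleaned worm onto it, touching throughout, and quickly freeze it in chilled OCT. RNA effects are poorly characterized, so I will first check transferred spares against untouched ones.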